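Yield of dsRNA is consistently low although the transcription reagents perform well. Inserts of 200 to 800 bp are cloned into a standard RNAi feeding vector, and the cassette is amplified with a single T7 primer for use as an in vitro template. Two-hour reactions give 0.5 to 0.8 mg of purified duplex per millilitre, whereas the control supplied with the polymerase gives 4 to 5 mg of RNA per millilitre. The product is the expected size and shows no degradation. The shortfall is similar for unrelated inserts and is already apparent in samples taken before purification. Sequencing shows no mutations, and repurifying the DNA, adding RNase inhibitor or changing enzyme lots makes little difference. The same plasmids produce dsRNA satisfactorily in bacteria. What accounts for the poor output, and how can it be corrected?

The likeliest cause is the vector's inward-facing promoters. They work well in bacteria but can cut in vitro yield severalfold, probably because opposing polymerases interfere.

To check, make two templates, each with one promoter, and transcribe them separately. Mix the strands in equal amounts, heat to 95 °C for two minutes and cool slowly. For one-tube production, build a template with two outward-facing promoters about 225 bp apart, each transcribing its own insert copy. Keep the copies as direct repeats so both strands are made.

The T7 primer also leaves each promoter flush with the amplicon's end, where polymerase binds less well. Reamplify with vector primers 50 to 100 bp outside the promoters, or add 6 to 10 bases, preferably AT-rich, to the primer's 5′ end. Compare old and new templates at equal molarity, using about 1 to 2 pmol per 20 µL. Short templates also benefit from four to six hours of incubation.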